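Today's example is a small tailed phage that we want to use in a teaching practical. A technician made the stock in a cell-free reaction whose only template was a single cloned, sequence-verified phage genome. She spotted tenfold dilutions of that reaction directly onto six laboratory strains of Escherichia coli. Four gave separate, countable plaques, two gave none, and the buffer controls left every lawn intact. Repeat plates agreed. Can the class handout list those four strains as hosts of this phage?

Yes, it can. Ask what was in the tube that touched the lawns. When a phage comes from soil or sewage, the tube can hold a second, unrelated phage even after three rounds of plaque purification. Possibly particles stick together, or the propagation host releases a prophage. Such a stock can plaque on any strain that either member infects, so you would want genome assembly and electron microscopy before crediting the list to one phage.

Here, however, the particles were built from one verified genome and went straight onto the plates. There was no environmental sample to supply a companion and no propagation culture to release one. Further purity work would add nothing to the handout.

So we score the plates as usual. For each strain, divide the plaque count by the volume plated in milliliters and by the dilution, written as a fraction. Divide that titer by the titer on your reference strain to get the efficiency of plating. List the four strains as hosts, and record that the other two gave no plaques under these conditions.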